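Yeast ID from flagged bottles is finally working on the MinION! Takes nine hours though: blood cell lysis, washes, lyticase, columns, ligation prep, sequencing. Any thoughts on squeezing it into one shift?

Nice work! I'd swap ligation for the rapid kit first, which should save an hour or more, then basecall live and stop once the identification is stable. Species ID often needs under an hour of sequencing, and replaying your existing reads by timestamp will show how soon you could have stopped.

Next, try replacing the lyticase incubation with three to five minutes of bead beating using 0.5 mm beads. Shorter reads are fine for ID. Check the flow cell during extraction.

Bottle inhibitors can upset the rapid kit, but an inhibitor removal kit such as BiOstic Bacteremia may let you skip the blood cell lysis and washes. Bacterial bottles rarely need host depletion. Yeast bottles may be more host-heavy, so check that you still get enough fungal reads.

Compare the versions on a few split bottles. If DNA yield is too low for rapid prep, keep ligation and let sequencing and reporting finish unattended, so that only the bench work has to fit the shift.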